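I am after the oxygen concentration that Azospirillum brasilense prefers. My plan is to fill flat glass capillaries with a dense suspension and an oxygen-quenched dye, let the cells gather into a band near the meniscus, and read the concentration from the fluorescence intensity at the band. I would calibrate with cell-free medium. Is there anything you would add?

First test whether crowding alone registers as oxygen. Packed, anoxic regions of E. coli droplets go dim and read as oxygenated, so your band might yield too high a preference. In matching sealed capillaries, image fully deoxygenated dye without cells and with cells at band density, both suspended and settled. All must convert to zero. Track crowded regions in bright-field in every frame, masking motionless ones beyond the oxygen front as inferred anoxic. A swimming band cannot be assumed anoxic. Until your conversion passes, bracket the preference using readings just outside the band.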